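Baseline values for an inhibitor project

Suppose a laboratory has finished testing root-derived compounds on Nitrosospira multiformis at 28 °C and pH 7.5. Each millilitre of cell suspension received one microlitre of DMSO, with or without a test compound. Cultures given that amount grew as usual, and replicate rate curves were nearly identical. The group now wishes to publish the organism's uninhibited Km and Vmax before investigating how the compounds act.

A vial lacking test compound is not necessarily uninhibited. These vials contain 0.1% DMSO, enough to make both apparent parameters fall by something like 10% to a third despite normal growth. N. multiformis may suffer more than Nitrosomonas europaea. Close replicates show only precision, and because published experience is uneven, the bias must be checked locally.

1. Prepare four independent washed cultures, dividing each among 0%, 0.05%, 0.1% and 0.2% DMSO.
2. Measure full curves concurrently at fixed pH and temperature. Reach the plateau, since low-substrate rates barely respond.
3. Fit each series, and publish the 0% means and confidence intervals as the baseline, identifying the substrate form.
4. Express each Km and Vmax relative to the same culture's 0% value. Obtain 95% intervals by exponentiating mean ± t × SD/√n of the log ratios.
5. Accept the screening controls as baseline data only if both intervals at 0.1% lie within the required tolerance.

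For the mechanism work, dissolve compounds in medium where solubility permits. Otherwise, keep DMSO minimal and constant, and include both solvent-only and solvent-free controls.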